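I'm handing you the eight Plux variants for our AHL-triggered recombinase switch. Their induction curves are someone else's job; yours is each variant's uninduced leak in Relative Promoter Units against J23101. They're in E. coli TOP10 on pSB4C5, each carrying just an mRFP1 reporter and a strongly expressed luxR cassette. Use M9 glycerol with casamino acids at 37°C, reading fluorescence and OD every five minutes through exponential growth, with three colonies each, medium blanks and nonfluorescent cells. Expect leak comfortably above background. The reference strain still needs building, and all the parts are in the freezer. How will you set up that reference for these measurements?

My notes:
The ratio only reports promoter strength if everything else cancels, so I need to settle what the reference shares with the variants. TOP10, pSB4C5, mRFP1, its ribosome binding site and its terminator are obvious. The tempting omission is luxR, since J23101 has no use for it. But strong LuxR expression takes ribosomes and may shift growth and plasmid copy number. A reference spared that load could make more mRFP1 per cell, and all eight leaks would look too small. The ranking would survive, but I've been asked for values, and keeping the cassette costs nothing.

With luxR on the plasmid, is all the uninduced red really from Plux? E. coli makes no AHL, so self-induction is out. Any activation by unliganded LuxR belongs in the number, because the switch will experience it too. Transcription running out of the strong cassette into the reporter is harder to dismiss. I haven't been told the orientation or terminator, and slight readthrough could rival a quiet promoter while barely touching J23101. Nonfluorescent cells wouldn't reveal it, and a signal comfortably above background fits either source.

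Then there's the reporter itself. Its maturation delays the signal, but the same protein at the same temperature in similarly growing cells should lag about equally. It also absorbs a little at 600 nm, which could inflate the brightest strain's OD, though on a low-copy backbone during exponential growth I expect that to be minor. Neither justifies changing the measurement.

I'll build the reference as an exact copy of a variant plasmid with J23101 replacing Plux, keeping the luxR cassette in place and matching the transcribed leader. Three TOP10 colonies will run on every plate in the same medium, and I'll divide background-corrected mRFP1 production rates per OD over the exponential window. My one addition is a promoterless version, cloned alongside, to show how much leak arrives from upstream. Readthrough is only a possibility, and I'm confident this is the right denominator either way.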